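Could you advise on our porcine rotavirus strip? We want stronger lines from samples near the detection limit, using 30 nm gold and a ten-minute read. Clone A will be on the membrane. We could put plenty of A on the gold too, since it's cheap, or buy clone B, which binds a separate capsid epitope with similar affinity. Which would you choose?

Most people would worry about the hook effect from excess antigen, but your samples are too dilute for that. I'd look instead at giving two reagents one binding site, because a surplus of either can starve the other. Extra oxygenase can slow a reaction in cell extract, probably by monopolising scarce partner proteins. Your scarce item is A's epitope, and abundant detector could cover it before capture, costing you weak positives.

I'd buy B. With A on both sides, more coating or more conjugate can weaken the line, even after washing and with a multivalent virus. Reports conflict and masking is unproven, so keep A as a comparison. B needs titrating too. For each, cross 0.5–2 times the minimum stabilizing loading with optical densities of 0.5–8 at one volume. Include duplicate weak positives and blanks, and keep the strongest stable condition with clear blanks.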